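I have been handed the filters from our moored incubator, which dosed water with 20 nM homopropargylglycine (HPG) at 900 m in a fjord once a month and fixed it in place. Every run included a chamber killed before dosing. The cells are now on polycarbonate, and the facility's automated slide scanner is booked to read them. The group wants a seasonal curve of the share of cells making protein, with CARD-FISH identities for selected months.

My first thought is to embed the whole batch in agarose and let the scanner read the membranes. But these cells will have taken up very little label, and a scanner needs contrast just as my eyes do. Scanning more fields cannot recover cells lost in the background. Quiet months would suffer most, which could distort the curve.

So the preparation deserves most of my effort. Agarose applied before the click about doubles background, perhaps by trapping dye. Ordinary azide would cost me around half my positives, even with more copper. Getting the cells onto glass should bring background down to about a third.

I will leave the wedges bare, killed ones included, and skip enzymes at this stage. Each gets 300 µl of freshly made copper click mixture containing 5 µM Alexa Fluor 488 picolyl azide, for 30 minutes at room temperature in the dark. Three washes in about 20 ml of ultrapure water follow, then 10 minutes of drying at 37 °C. Only after that will the CARD-FISH wedges go into 0.1% low-melting agarose for permeabilisation and hybridisation.

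Next I will lay each wedge, cells downward, on a slide thinly coated with 3% gelatine, let it dry and lift off the membrane. I expect to keep around nine cells in ten, whereas freeze transfer could lose half or more. I need counts before and after, plus a look at the peeled filter, because fragments can flatter recovery.

The scanner's auto-exposure must be off. I will try two seconds, check saturation and lock the setting for at least 800 DAPI cells per replicate. Positives must show both stains, at a cutoff passing under 2% of killed cells. Activity per cell is mean grey value × signal area / incubation hours.

This recipe rests on few replicates and is unproven with CARD-FISH. I will follow cell numbers and brightness through one spare month before committing the year.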